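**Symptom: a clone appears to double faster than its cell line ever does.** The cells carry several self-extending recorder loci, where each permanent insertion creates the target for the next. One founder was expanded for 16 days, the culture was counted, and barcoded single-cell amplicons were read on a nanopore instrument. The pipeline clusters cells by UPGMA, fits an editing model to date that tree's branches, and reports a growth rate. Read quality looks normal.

**Likely cause:** Re-dating a frozen clustering tree can more than double inferred growth, possibly because misplaced cells force divisions toward the start.

**Remedy:** Infer topology and times together, for example with SciPhy, fixing the origin at 16 days. Failing that, multiply the original UPGMA branches by 16 divided by the root height, then fit a birth-death-sampling model to those times. Estimate the sampling fraction, since imposing the counted value can also bias growth. Evidence is limited, so check the net daily rate r by comparing exp(16r) with your count.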